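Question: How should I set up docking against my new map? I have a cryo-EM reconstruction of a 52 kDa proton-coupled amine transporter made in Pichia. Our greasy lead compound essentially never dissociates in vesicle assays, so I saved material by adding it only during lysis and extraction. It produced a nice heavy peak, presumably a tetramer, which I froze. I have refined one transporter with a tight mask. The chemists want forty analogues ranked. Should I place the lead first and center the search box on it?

Best answer: First establish that your lead is there. Even a nearly irreversible inhibitor can be missing after extraction with drug and purification without it, because kinetics in energized vesicles need not apply in detergent. An empty transporter may face the opposite side of the membrane, leaving you ranking analogues against the wrong cavity.

1. Most importantly, dose the purified protein. Start at 100 µM, in molar excess, for two hours on ice. Binding can occur without a proton gradient even when a gradient accelerates it. A tight binder loaded this way may survive one drug-free sizing run and concentration, which saves compound.

2. If you also image weak, soluble analogues, add them last, at 1–10 mM for an hour on ice, and freeze without removing them.

3. Overlay sizing traces from matched extractions with and without lead to see what early addition does for you.

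4. Identify that "tetramer." Inspect its color, run a gel and search mass spectra against the Pichia proteome. It could be one transporter stuck to a host complex outside your mask. The heavy peak demonstrates neither self-association nor bound drug.

5. If it is a uniform host complex, consider keeping it, since 52 kDa alone aligns poorly. You would then dose at extraction to get the particle and again after purification to fill the pocket.

6. Collect data with and without the late dose, and compare pocket density and conformation. Fit your current map starting from an empty resting-state model, adding ligand only where density justifies it.

7. Test any partner by colocalization and co-immunoprecipitation, and use partner-free structures to check for distortion.

Then center your box on the ligand you actually observe. This advice rests on one truncated transporter in one host, and other labs have had mixed results, so let step 6 settle it for yours. The concentrations are starting points rather than known minima.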